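A relative measurement cannot tell you what happened to its baseline. When mutant and normal B cells compete in one mouse, the mutants may seem to divide much faster partly because their neighbours slow down, possibly for lack of T cell help. The moving baseline exaggerates an effect.

It can also hide one. A topoisomerase variant may reach half its maximum DNA breakage at a normal drug dose, although that maximum is now tiny. Judged against its own ceiling, a resistant enzyme looks sensitive.

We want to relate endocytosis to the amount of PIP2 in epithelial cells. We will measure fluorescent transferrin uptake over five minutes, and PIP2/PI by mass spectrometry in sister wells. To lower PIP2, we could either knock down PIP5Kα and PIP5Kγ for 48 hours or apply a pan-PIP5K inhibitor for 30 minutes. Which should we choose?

The lipid readout has a baseline that the intervention could shift, which would distort the apparent depletion.

| Case | Baseline | Error if it falls |
|---|---|---|
| B cells | Neighbours' division | Gain overstated |
| Topoisomerase | Maximum breakage | Resistance missed |
| Lipids | PI | PIP2 loss understated |

These cases share logic, though not mechanism. Double knockdown can lower PI in viable cells, on evidence from one line. Flat PIP2/PI with raised PIP/PI could suggest compensation, and any uptake defect might wrongly be called independent of PIP2.

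Choose the inhibitor. Replacing PI with protein may be too noisy to rescue the knockdown, leaving its effect undetermined, whereas brief inhibition can lower PIP2 with PI steady. Titrate in cells, expecting micromolar doses, and stay clear of the solubility limit. At each dose, compare PI over its internal standard with identically seeded vehicle wells. Accept the ratio only where the confidence interval excludes a shift that matters, and confirm with a second compound.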